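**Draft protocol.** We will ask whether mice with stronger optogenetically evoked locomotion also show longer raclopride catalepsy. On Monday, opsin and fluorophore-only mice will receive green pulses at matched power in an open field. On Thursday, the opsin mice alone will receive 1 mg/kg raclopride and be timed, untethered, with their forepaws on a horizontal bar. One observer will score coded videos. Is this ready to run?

**Comments.** Tissue heating is the obvious objection, but the controls receive equal power and would reveal its effects.

Less obviously, the light control is collected in one state while the opsin mice go on to another, and something inert at baseline can matter under a challenge. Splicing inhibitors, for example, suppress the granules that cells form under stress, an effect invisible in unstressed cultures. Likewise, raclopride can bring out a locomotor response to light delivery that passes for an opsin effect.

That requires illuminating a drugged animal. Here the laser is finished with three days before the injection, so Monday's controls match the only state in which light is delivered. Run it as drafted.

1. Give both groups identical off, on, off blocks.
2. Calculate light-on minus baseline distance per minute, and compare the groups.
3. Time catalepsy in the opsin mice at a fixed interval after injection.
4. Correlate each opsin mouse's two scores.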